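The G42 mouse line exists to light up fast-firing inhibitory neurons, and in the neocortex it does. Move to the piriform cortex, which handles smell, and the glowing cells are a different, slower population. Plan around their reputation and you'll inject far too much current. What a label picks out depends on where you use it.

Let's take that into a greenhouse.

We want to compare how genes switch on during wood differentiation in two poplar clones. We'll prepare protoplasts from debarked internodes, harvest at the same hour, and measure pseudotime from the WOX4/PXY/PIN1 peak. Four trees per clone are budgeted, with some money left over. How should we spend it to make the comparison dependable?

Like the neuroscientist, we've carried a label into a different population. Most cambial initials depart with the bark, and it happens that ray parenchyma expresses the same three genes. Our peak can therefore be differentiating rays, in which case genes that rise along that lineage would appear to fall. Extra trees would only make the reversal more precise. It doesn't turn up in every laboratory, so we must examine our own material.

Spend the money on microdissected ray, vessel and fiber transcriptomes, because a few in situ probes can falsely confirm rays as cambium. Collect three replicates per type, each about 1.6 square millimeters of 16-micrometer cryosections. Identify endpoints where overall correlation and shared upregulated genes agree, then trace backward to the origins before comparing clones.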